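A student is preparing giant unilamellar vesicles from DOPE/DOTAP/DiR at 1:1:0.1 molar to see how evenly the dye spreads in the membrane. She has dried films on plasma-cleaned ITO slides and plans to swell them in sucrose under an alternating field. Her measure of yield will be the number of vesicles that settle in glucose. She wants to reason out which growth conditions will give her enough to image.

Swell near 3 °C for three hours, for the following reasons.

1. Each counted vesicle sinks because it encloses dense sucrose.
2. Enclosing sucrose requires a bilayer to lift away from the stack.
3. Connections between bilayers should hinder lifting, even when the chains are fluid.
4. Her dye fraction is 0.1/2.1, about 5 mol%, which promotes such connections from roughly room temperature upward.
5. The complete mixture is lamellar in the cold, so swelling belongs there.

This mechanism is inferred, but without cooling she should expect essentially no usable vesicles, despite plasma cleaning and stronger fields.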